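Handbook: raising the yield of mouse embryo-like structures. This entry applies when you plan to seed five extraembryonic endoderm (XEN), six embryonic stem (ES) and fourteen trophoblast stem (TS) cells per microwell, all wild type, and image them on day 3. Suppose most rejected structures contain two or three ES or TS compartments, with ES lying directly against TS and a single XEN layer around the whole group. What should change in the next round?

Keep the XEN dose and work on ES and TS cadherin levels. Lowering XEN is appropriate when an excess encloses ES and keeps TS away, an effect that differs between labs and should be checked by inspecting the boundary in your own lines. Here ES and TS touch under a normal coat, so exclusion is absent. Multiple compartments are the usual reason wild-type structures fail.

1. Retain five XEN, six ES and fourteen TS cells per microwell. For 1,200 microwells, that is 6,000, 7,200 and 16,800 cells. These numbers already provide coverage and contact, and reducing XEN could leave gaps.

2. Prepare ES cells overexpressing E-cadherin and TS cells overexpressing P-cadherin, and confirm expression. This pairing improves sorting into the correct form.

3. Leave the XEN cells wild type. The improvement is obtained with unmodified XEN, and your coat needs no repair.

4. Seed all three types together, with an entirely wild-type mixture alongside at the same numbers. The control lets you measure the benefit in your own hands.

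5. Fix parallel samples on days 1 and 3, and stain for Oct4, Tfap2c and Gata4. These identify ES, TS and XEN respectively, so you can count compartments and see what lies between them.

6. Continue the cultures if day 1 XEN covers only ES while TS remains in contact with ES. Coverage of TS normally follows later.

7. On day 3, accept structures with exactly one ES and one TS compartment, touching each other inside a XEN monolayer. Tally multiple compartments separately, because that is the defect you are trying to reduce.

8. Compare the yields. Expect roughly one correct structure in seven from wild-type cells and nearly three times that with the cadherin pairing, so many will still fail.

Go ahead with the modified ES and TS cells at the existing XEN dose.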